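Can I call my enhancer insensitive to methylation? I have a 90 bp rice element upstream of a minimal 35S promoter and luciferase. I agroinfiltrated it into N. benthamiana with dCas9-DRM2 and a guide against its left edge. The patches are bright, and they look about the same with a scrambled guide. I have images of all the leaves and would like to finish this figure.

Not yet. The leaf may already have methylated your element, leaving DRM2 nothing to do. Your bright signal could even depend on that methylation.

Repeat with dCas9 fused to the TET1 catalytic domain, using dead TET1 and plain dCas9 to expose binding artifacts. Try central, terminal and scrambled guides individually, because editing seems to be short-range. Keep DRM2, add its dead version, and include minimal-promoter and methylation-independent reporters as negative controls.

Within each leaf, take targeting/scrambled for active TET1 and divide by targeting/scrambled for dead TET1. Test the log of this value against zero across plants. A negative log says methylation helps the enhancer, while a positive log says it inhibits it.

Support for host methylation is limited and indirect, and your DRM2 might simply be weak. Bisulfite sequence the reporter under both scrambled and targeting guides, and trust a null only if methylation moved.

If the baseline looks saturated, take the addition experiment to budding yeast with dCas9-MQ1(Q147L). Yeast has no methylation of its own, although a negative there cannot exclude a response in plants.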